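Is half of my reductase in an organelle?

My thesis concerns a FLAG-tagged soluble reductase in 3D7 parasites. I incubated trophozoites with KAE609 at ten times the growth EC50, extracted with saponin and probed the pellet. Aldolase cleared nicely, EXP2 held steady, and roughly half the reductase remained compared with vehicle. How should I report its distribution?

Best answer: A band like yours forms from two sources, protein held by organelles or membranes and cytosolic protein that failed to wash out. Blocking PfATP4 lets cholesterol build up in the plasma membrane, which saponin then perforates. Aldolase exits readily, whereas another cytosolic enzyme may partly stay at 100 nM and leave fully only at 1 µM. Growth EC50 does not measure this, so your dose could be ten to a hundred times too low.

Before reporting a split, repeat with vehicle, 100 nM and 1 µM for 2 h, using synchronized 30–34 h trophozoites in normal-sodium medium. Leave the drug in and add saponin to 0.05%, from a lot that releases aldolase only after treatment. Wash twice with PBS, dissolve in 2% SDS and load matched parasite numbers. Should aldolase persist, examine staging and saponin first.

Divide reductase/EXP2 at 1 µM by the vehicle value, and check that soluble organelle markers survive. The support for 1 µM comes from tagged forms of a single enzyme, so if retention drops between doses, find a plateau before giving a percentage.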